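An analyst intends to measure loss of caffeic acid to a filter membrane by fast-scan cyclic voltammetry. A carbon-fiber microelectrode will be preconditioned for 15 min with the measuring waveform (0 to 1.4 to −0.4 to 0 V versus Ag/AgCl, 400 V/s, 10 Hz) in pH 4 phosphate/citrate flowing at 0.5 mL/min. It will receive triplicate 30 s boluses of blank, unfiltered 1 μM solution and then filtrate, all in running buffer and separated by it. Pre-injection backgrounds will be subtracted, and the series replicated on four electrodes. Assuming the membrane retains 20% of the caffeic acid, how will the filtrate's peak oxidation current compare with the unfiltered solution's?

The filtrate's peak oxidation current will be about 80% of the unfiltered solution's. The filtrate contains 0.8 μM caffeic acid, and at these low concentrations the background-subtracted current is approximately proportional to concentration. Buffer, flow and bolus length are the same for both.

Because the filtrate always comes last, could fouling or drift distort the ratio? Sensitivity would have to change appreciably within the several minutes separating the two sets, which is unlikely here. Preconditioning takes the electrode through its fastest period of change, and scanning to 1.4 V continually renews the carbon surface. Caffeic acid is dilute, and at pH 4 its quinone is largely reduced back on the return sweep, leaving little opportunity for a film to form. Buffer between boluses lets adsorbed material wash away, while fresh background subtraction removes slow baseline drift.

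Absolute currents will differ among the four fibers, so the ratio should be calculated for each electrode and then averaged. It should be close to 0.80, reflecting the 20% retained by the membrane.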